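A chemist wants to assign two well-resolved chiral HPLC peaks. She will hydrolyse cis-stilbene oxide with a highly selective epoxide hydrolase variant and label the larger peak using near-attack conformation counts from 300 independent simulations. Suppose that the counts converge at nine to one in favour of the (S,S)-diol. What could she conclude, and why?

Model answer: Poor sampling is the obvious worry, but convergence across 300 runs answers it. More troubling is that a precondition stands in for an outcome, and preconditions can be met while a tougher requirement fails. Lung slices chilled for weeks with iron chelators stain as alive as those without, yet recover much less metabolism, possibly through iron depletion.

Here the pose corresponds to the stain, and bond formation to metabolism. Both reacting carbons bear phenyl groups, whose crowding and conjugation apparently become decisive only at the transition state. She could label the peaks backwards.

With such substituents, even converged counts can perform at chance, so she cannot yet assign either peak. She should optimize both transition states in a 300–350-atom DFT cluster, first reproducing known variants of both preferences. The lower one supports an assignment only if the gap clearly exceeds the calibration error, often 3–5 kJ/mol.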